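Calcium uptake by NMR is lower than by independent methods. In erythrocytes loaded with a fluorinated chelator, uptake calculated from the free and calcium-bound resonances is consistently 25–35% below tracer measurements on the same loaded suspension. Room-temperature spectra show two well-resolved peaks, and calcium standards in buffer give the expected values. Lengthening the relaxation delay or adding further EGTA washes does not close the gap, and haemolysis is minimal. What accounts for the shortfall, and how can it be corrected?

My best bet, if this is 5FBAPTA, is that some calcium complex is bound to protein, probably haemoglobin. At room temperature its signal broadens into the baseline, so two clean peaks can miss roughly a third of the chelated calcium. Buffer standards would not reveal this.

Wash in calcium-free, EGTA-free saline, freeze-thaw, and record the lysate at 20 and 37 °C. In the warm spectrum, look for a broad peak 7–7.5 ppm from free chelator (F), beyond the bound peak (B) at 5.8 ppm. Preserve its area (P) during baseline correction. Chelated calcium is total chelator times (B + P)/(F + B + P). The assignment is indirect, so check that P grows when ionophore admits calcium.

If a gap remains, record before and after lysis at 37 °C, with a fluorine standard and some chelator still free, and consider:

1. If the bound fraction, including P, rises on lysis, calcium may have been in cells with saturated chelator or in vesicles. Increase loading, shorten uptake or remove the densest cells. Run a reagent blank to exclude contamination.
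2. If total fluorine signal differs from what you assumed, suspect your chelator concentration. Measure loading in each batch and calibrate by adding known calcium to haemolysate.
3. If neither applies, tracer may be exchanging with calcium already on the chelator, registering influx without net gain. Look for a bound peak at time zero, and load in calcium-free medium.

If the gap persists, measure net calcium gain by atomic absorption or ICP-MS. Use that for total uptake and report the NMR result as chelator-bound calcium, rather than applying a blanket correction.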